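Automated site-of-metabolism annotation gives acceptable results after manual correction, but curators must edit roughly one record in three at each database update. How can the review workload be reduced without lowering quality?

The biggest saving usually comes from preserving previous corrections and sending only new, changed or uncertain records to curators. I'd work in this order.

1. Store approved annotations against standardised substrate and product identifiers, using atom-mapped structures so that renumbering cannot corrupt them. Reopen a record only when its structures, evidence or applicable rule change.

2. Classify about 200 recent edits by cause. Convention differences, symmetry and tautomers can usually be fixed with rules, while mapping errors may need a different algorithm for that reaction class. If curators mostly delete extra sites, check the mapper. On records without co-reactants, RXNMapper tends to mark too many atoms, probably by mapping existing atoms onto added ones, so look for that in the maps. Fix the commonest causes first, and keep corrected records as regression tests.

3. Triage the remainder by running two independent methods, such as maximum common substructure matching and LocalMapper, both of which cope better with such records. Automatically accept simple, single-step changes where both agree, once historical data show that class meets your quality target. Always review ties, rearrangements and multistep transformations.

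4. Group the review queue by transformation and scaffold, with changed atoms highlighted and alternatives selectable in one click.

5. Audit a random sample of accepted records at each update. Finding no errors in 300 puts the error rate below about 1% with 95% confidence. Return any failing class to manual review.

Before starting, have two curators independently annotate the same 100 records. If they often disagree, tighten the guidelines first, because some of those edits reflect preferences that no algorithm can settle.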